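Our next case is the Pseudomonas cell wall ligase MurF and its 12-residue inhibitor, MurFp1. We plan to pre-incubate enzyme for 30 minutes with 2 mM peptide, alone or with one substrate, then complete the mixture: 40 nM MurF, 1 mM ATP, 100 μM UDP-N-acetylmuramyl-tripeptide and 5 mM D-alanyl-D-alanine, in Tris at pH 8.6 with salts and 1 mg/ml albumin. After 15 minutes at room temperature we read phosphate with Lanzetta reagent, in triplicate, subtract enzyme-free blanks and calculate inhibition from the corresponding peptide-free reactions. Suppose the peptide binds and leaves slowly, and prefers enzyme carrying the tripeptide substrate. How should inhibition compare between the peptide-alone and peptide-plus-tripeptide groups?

Let's follow the enzyme through both stages. With peptide alone, it spends 30 minutes in the form the peptide likes less. With tripeptide present, the preferred form is available, so more inhibited complex accumulates. Once we complete the mixtures their compositions are identical, but slow binding and release preserve that head start into the 15-minute assay.

Could tripeptide itself stabilise or impair MurF during the wait? It could, but we divide each result by its corresponding peptide-free reaction, which had the same substrate exposure. That effect largely cancels. Nor should we consume tripeptide beforehand, because ligation needs the two missing substrates.

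We should also ask whether tripeptide binds without ATP, since Mur ligases generally favour binding ATP first. To erase the difference, binding without ATP would have to be negligible. A preferred kinetic order need not be that strict, and a peptide that favours the tripeptide complex will itself pull the equilibrium towards it. This is more likely to limit the gain than abolish it.

Finally, might 2 mM peptide flatten both groups against a ceiling? That would require nearly complete inhibition with peptide alone. Short peptides can be weak inhibitors, so concentration alone does not imply saturation, though we would lower it if both groups approached 100%.

We therefore expect greater percentage inhibition in the peptide-plus-tripeptide group, meaning less phosphate relative to its own control. The peptide-alone group may partly catch up once substrates arrive, so the size of the gap depends on how slow the binding is.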